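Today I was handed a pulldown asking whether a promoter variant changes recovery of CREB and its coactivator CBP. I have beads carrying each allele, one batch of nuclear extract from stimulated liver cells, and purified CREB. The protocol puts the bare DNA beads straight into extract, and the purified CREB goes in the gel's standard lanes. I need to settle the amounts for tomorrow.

Could too much CREB cost me CBP signal? That would be a concern if I preloaded purified factor, since extra bait can lower coactivator recovery even below DNA capacity and after unbound protein is removed. I would then titrate recruitment through the whole assay.

But my purified CREB only touches the gel. Both alleles draw on the same endogenous supply, so I have no added bait to optimize. I will match DNA and extract amounts, wash identically, include a site-disrupted control and compare the alleles in independent replicates as usual.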